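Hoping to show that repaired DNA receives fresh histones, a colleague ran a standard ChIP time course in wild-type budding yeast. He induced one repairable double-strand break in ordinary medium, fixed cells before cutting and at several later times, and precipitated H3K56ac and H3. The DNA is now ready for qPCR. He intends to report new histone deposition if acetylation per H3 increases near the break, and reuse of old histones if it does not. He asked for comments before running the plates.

A verdict that old histones were reused could be wrong, because these samples will probably give a nearly constant ratio even if new ones arrived. Sirtuins appear to remove the K56 acetyl group too quickly for it to collect at the site. Checkpoint suppression of Hst3 is no safeguard when there is only one repairable lesion. His design therefore cannot separate his two explanations, and he should repeat it as follows.

1. Above all, add a parallel culture containing 25 mM nicotinamide to inhibit sirtuins. Exposure must begin ahead of reassembly and continue for the whole collection period.
2. Track cleavage and product formation with and without the drug, and fix cells frequently as the product appears. Inhibition reveals only a temporary peak, which widely spaced samples can straddle.
3. Split each chromatin sample between the two antibodies. Amplify a target roughly 0.6 kb from the lesion and another at an unbroken locus.
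4. Express each as R = (H3K56ac IP/input)/(H3 IP/input), referred to the preinduction value. Keep the two curves apart so that a general increase in acetylation can be recognized.
5. Compare Rad53 phosphorylation between the cultures, in case the drug changes the checkpoint.

He can claim local deposition if the treated break site rises and subsides while the untreated site and the unbroken locus show nothing similar. His existing H3 samples remain useful, since depletion followed by recovery shows reassembly regardless of acetylation.

Should the treated curve stay flat too, he needs an immunoblot of bulk H3K56ac to verify drug activity and an rtt109 deletion to verify antibody specificity. Existing acetylation in a transcribed region might also hide a modest peak.

His write-up should be cautious. This behavior is documented only for single-strand annealing at one HO site in one background, and he must find the amplitude and timing in his own system. A response to nicotinamide would suggest quick removal without measuring its speed or proving that Hst3 and Hst4 are responsible.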